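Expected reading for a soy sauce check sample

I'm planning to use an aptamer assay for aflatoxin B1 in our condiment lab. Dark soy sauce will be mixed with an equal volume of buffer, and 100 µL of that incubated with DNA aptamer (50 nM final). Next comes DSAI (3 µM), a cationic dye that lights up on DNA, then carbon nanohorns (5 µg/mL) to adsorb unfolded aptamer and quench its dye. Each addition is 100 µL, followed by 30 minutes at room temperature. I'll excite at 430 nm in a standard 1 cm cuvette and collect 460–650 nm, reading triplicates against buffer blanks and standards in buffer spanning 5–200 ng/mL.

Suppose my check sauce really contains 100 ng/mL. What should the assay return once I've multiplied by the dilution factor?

Your fluorimeter only registers dye if 430 nm light reaches the middle of the cuvette and the emission gets out again. Dark soy sauce is rich in melanoidins, often with added caramel colour, which absorb strongly in the blue and appreciably across your emission window. The initial twofold dilution and three 100 µL additions leave the sauce only eightfold diluted.

An absorbance of just 0.1 at the excitation wavelength costs about a tenth of the signal. As a rough estimate, neat dark sauce has an absorbance of a hundred or more per centimetre at 430 nm, leaving ten or more in your cuvette. Virtually no excitation light would reach the observed volume. Your buffer standards suffer none of this loss, and subtracting a buffer blank cannot restore it.

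The chemistry will probably shift too. Roughly 0.3–0.4 M salt remains, which weakens binding of the cationic dye to DNA, while melanoidins can bind dye and coat the nanohorns. The sauce also has some fluorescence of its own. These effects could push a more dilute sample either way, but here absorption should overwhelm them. A toxin-free sauce and your check sauce would both look almost dark.

Expect a signal at or below the buffer blank, giving a non-detect or a nominally negative concentration instead of 100 ng/mL. Multiplying by the dilution factor will not rescue it, and the absorption is too strong for an inner-filter correction. Diluting the colour away would take the toxin below your lowest standard. Extract the aflatoxin and clean it up, for example on an immunoaffinity column, then reconstitute it in assay buffer. Check that the final absorbance at 430 nm is below about 0.1, and establish recovery with blank and spiked sauce carried through the whole procedure.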